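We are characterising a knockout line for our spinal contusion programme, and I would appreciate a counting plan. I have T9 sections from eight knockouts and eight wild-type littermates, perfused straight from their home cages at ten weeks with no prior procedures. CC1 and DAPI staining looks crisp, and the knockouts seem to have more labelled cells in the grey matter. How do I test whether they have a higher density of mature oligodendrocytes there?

A standard CC1 count will do the job. Neurons can confound such counts when a contusion makes them CC1-positive in the surrounding grey matter, but your animals were unoperated, so that trigger is missing. Sample evenly spaced T9 sections while blind to genotype, outline the grey matter, and count nucleated CC1-positive cells using identical imaging settings throughout. Divide by the sampled area to obtain one density per animal, and compare knockouts with littermates. If the difference holds, describe it as a higher density of mature oligodendrocytes in knockout grey matter.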